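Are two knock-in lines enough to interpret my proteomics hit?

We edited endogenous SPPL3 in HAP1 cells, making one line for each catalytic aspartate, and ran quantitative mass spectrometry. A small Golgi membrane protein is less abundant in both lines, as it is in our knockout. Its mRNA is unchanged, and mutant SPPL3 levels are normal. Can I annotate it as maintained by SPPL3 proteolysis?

Not yet. Either edit could also stop SPPL3 from binding and shielding an intact partner, so the two lines share one ambiguity. Make a PAL-motif knock-in, leaving both aspartates in place, and confirm that it is normally expressed and localized but cannot process a known substrate. Then measure your hit's abundance and its co-immunoprecipitation with SPPL3, corrected for recovery. Preserved abundance means proteolysis is unnecessary. Low abundance in all inactive lines favors proteolysis only if binding survives. Evidence for such shielding rests on one pair, so treat it as a possibility to test.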